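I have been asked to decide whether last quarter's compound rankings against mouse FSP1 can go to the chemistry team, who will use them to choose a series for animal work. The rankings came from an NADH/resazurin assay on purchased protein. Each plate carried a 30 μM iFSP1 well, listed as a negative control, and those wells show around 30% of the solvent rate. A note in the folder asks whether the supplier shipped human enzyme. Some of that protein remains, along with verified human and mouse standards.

Before withdrawing any rankings, I need to work out what that control should have done. Calling it negative borrows a result from cells, where iFSP1 spares mouse FSP1. Against purified enzyme in this assay, its IC50 is approximately 13 μM for mouse and 0.33 μM for human. With a slope of 1, mouse protein at 30 μM should keep 13/(13 + 30), or about 30%, whereas human protein should keep about 1%. The wells therefore fit the label, and I could waste a quarter's work by reading them as a shipping error.

Still, a high-dose well is weak evidence of species. The provisional windows at that dose, 15–50% for mouse and up to 10% for human, are unvalidated, and the IC50 values behind them come from one laboratory. I want a direct check.

I will reproduce the screen's conditions, especially its NADH and resazurin concentrations, and titrate both standards from about 0.01 μM up to 100 μM or the solubility limit. After subtracting blanks and dividing by solvent rates, I will fit fraction remaining = 1/[1 + ([I]/IC50)^h] to obtain each IC50 and slope.

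The deciding measurement will be the leftover protein at the geometric mean of my two IC50 values, probably close to 2 μM. There I anticipate about 86% activity if it is mouse and 14% if it is human. I will put both standards alongside it in independent runs and make sure their ranges stay apart.

If it tracks the mouse standard, the rankings can go forward as mouse data. If it tracks the human standard, they need repeating. Anything between calls for a full curve or intact mass.

I will also add a low-dose well to the plate template and calibrate any general FSP1 control inhibitor on each species, without relying on binding data. My cover note will warn the chemists that inhibition of purified mouse enzyme does not make iFSP1 a usable reference compound in mice.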